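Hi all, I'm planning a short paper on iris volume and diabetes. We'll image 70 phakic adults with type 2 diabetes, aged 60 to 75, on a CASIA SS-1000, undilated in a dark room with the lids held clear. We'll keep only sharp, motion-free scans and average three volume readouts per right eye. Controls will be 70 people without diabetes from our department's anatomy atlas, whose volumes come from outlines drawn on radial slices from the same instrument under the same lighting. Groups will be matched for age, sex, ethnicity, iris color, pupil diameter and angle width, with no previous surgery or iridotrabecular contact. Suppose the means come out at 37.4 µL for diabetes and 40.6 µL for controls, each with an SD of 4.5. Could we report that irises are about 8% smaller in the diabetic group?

Sampling noise is unlikely to explain this result. The difference of 3.2 µL is 7.9% of the control mean, and with 70 per group its standard error is about 0.76 µL, giving a 95% interval of roughly 1.7 to 4.7 µL. Pupil size, age, ethnicity and iris color could each distort the comparison, but they are matched, and the lighting is the same. Lid shadowing and motion are handled by the acquisition rules, while excluding iridotrabecular contact removes a major obstacle to finding the peripheral iris boundary.

The shared instrument suggests that the measurements are comparable too, but the scanner supplies only the images. Volume depends on where the iris root and posterior surface are placed and on how slices are integrated. The diabetic values will be readouts, presumably from the built-in software, whereas the control values come from drawn outlines. The posterior boundary is hard to define where the signal fades in pigmented tissue, so software and a human grader could consistently place it differently. Assuming a typical iris thickness of 0.4 mm, an offset of only about 0.03 mm would produce the entire difference.

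Such an offset has not been shown here, and it could run in either direction. However, measurement method coincides exactly with diabetes status, so these data could not separate the two. Averaging three readouts reduces random error while leaving any bias intact, and matching participants does nothing to remove it.

The 8% should therefore not be reported as a difference between the groups' irises on this design. Retrieve the atlas's raw scans and measure both groups by one procedure, with the same slices, boundary definitions and software version, and with any grader masked to diabetes status. If those scans cannot be reprocessed, image new controls alongside the patients. It is clear that the planned comparison is confounded, although how much of the 3.2 µL would remain is unknown.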